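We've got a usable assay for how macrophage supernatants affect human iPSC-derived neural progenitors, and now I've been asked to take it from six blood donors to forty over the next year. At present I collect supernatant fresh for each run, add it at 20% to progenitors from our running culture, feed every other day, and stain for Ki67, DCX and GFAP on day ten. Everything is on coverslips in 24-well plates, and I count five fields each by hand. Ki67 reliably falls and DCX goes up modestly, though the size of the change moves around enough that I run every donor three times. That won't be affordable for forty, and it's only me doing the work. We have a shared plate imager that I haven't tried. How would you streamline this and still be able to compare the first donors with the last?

I'd freeze the supernatants, bank the progenitors and run donors in batches on 96-well plates. Your running culture is probably a major source of the variation, and over a year its drift would be indistinguishable from donor differences.

Make one progenitor bank big enough for the project plus half again, and thaw a vial on the same schedule for each run. Aim to assay below passage 10, since extended passaging can shrink the DCX response and remove a glial one while Ki67 still falls. Reserve single lots of matrix, supplements, serum and M-CSF. Standardise macrophage density and conditioning time, spin the supernatants clear, and store single-feed aliquots at −80°C. Record macrophage counts at harvest too.

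Before committing, compare fresh and frozen portions from two or three donors. If you differentiate in Neurobasal/B27, which can also mask differentiation responses, try KnockOut DMEM/F-12 with 2% B27 alongside. Neither effect is certain in your line, so test banked against running cells too, using the same supernatants, and choose on the size and consistency of the DCX and GFAP responses.

Make a large reference pool from several donors and put it on every plate, alongside 20% macrophage medium incubated without cells. Express each donor relative to that medium control, and use the pool to track and adjust for batch differences. This is what lets you compare first with last, so aliquot more than you expect to need.

Use the inner 60 wells of imaging plates, with four scattered wells per donor and six per control. That fits twelve donors per plate, so all forty take four plates. Two runs from independent thaws should replace your three, provided a pilot shows they agree. At 100 µl per well, 2 ml of supernatant per donor covers both with plenty spare. If results can wait, run everyone together at the end. Otherwise, mix any donor groups across batches and repeat two donors each time. Your original six will need rerunning in this format.

Try the imager now, starting with your current cells per cm² and about nine fields per well at 10× or 20×. Count Ki67, DCX, GFAP and total nuclei with its software or CellProfiler, check a dozen wells against hand counts, then lock the analysis. Feed gently with a multichannel, since differentiating cells lift easily. If the imager disappoints, automated counting of your usual microscope images still saves much of the work.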